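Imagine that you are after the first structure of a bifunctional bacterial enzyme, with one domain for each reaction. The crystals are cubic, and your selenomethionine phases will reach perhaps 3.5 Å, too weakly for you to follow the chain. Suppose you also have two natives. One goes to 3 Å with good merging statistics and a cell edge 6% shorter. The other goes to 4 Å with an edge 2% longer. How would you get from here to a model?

Average your map first with the crystal whose cell is closest, the 4 Å one. Most of you would pick the sharper crystal, and that can leave you with nothing to build. There is a two-domain protein in cubic crystals for which a partner 1–2% longer in edge brings out a domain, while a better-diffracting partner about 6% shorter is said to give uninterpretable maps.

Close does not mean identical, since an isomorphous partner contributes little new phase information. Look at multiplicity and outer-shell I/σ too, because the benefit is known only when both are high.

Nobody has shown that this carries over to your enzyme. So keep the mask and protocol fixed and run three jobs, with the close partner, the sharp partner and no partner. If neither partner improves connectivity, revisit indexing, hand, mask and starting phases. Otherwise keep the better map.

When that map comes from the close partner, cut out each domain's density and use the pieces as separate molecular replacement models in the 3 Å crystal. Build your complete model there.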